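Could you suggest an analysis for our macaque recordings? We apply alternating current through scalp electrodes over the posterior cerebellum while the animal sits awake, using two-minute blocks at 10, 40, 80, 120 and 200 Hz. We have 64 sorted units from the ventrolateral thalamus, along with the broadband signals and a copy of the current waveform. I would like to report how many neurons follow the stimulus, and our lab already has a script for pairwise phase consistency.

Run your script twice, once on the spike phases θ and once on 2θ. Cerebellar folding lets opposite half-cycles excite different Purkinje cells, so a downstream neuron may fire at two opposing phases. Ordinary pairwise phase consistency can then approach zero despite precise timing. I would proceed as follows.

1. Subtract a moving cycle-averaged artifact template and compare spike waveforms across phases. Losing spikes at both current extremes can create false pairs of peaks.
2. Draw a phase histogram for each unit in each block.
3. For the responder count, calculate PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))| at all five frequencies, and test whichever is larger. With N independent spikes, chance exceeds 2.3/√N about 1% of the time. A cutoff of 4.2/√N leaves room for multiple tests.
4. Verify that chance level using false cycle lengths unrelated to the stimulus or its harmonics.
5. Label significant responses bimodal when PLV2 exceeds PLV1.

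Expectations here come from anesthetized rats, so let your histograms establish whether, and at which frequencies, awake monkeys show the pattern.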